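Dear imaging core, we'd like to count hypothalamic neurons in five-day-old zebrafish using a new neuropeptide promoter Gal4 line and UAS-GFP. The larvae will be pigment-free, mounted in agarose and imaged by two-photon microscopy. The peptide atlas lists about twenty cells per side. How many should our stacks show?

Optical access should be fine with pigment-free larvae. Our hesitation is that your estimate comes from a molecule while your count comes from its stand-in. Stand-ins can leave genuine cells unmarked. In newly injured mouse hearts, a reporter misses most fibroblasts containing its target protein, probably through delay. If your line also misses cells, you would underestimate the population.

We can't predict your number, but flies justify checking. Limited counts for one sNPF-GAL4 line show about zero small ventrolateral or dorsolateral clock neurons per female hemisphere and under 0.5 of each in males, even with stained 40xUAS-mCD8::GFP. The peptide map promises four and two. Before booking, stain a few five-day larvae for both peptide and GFP, and score GFP within each peptide-positive cell. Use that count as your expectation, and choose another line if few overlap.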